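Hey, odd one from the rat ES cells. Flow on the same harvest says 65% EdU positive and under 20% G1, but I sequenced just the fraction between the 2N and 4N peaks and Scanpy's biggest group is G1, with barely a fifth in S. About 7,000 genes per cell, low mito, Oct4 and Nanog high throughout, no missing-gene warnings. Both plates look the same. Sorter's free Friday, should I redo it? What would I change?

I wouldn't redo it, as this looks like a scoring artefact. Scanpy calls G1 whenever both phase scores are negative. Its control genes are only coarsely matched for expression, so scores needn't centre on zero, and G1 can dominate a pure S sample. This happens in mouse ES cells and plausibly in rat, probably because the usual human tumour markers fit poorly, even when every gene name matches.

Trust the sort, keep the cells and drop those labels. Try ordering by PCA on cycle genes or with tricycle using mouse orthologues, and check that Ccnb1, Plk1 and Ube2c rise towards the late end. Borrowed markers may order S poorly too, so compare with DNA intensity if you saved index data.

Use Friday only if you need discrete phase calls or the ordering fails. In that case, index sort G1, S and G2/M cells onto the same plate as references. For finer ordering, sequence DNA and RNA from the same cells and derive markers against the fraction of the genome replicated.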